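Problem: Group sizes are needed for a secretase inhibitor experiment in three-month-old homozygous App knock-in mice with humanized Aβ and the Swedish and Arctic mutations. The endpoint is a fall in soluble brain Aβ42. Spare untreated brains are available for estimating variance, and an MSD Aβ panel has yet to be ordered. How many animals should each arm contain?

First run pooled extract on both the 4G8 and 6E10 panels, and keep whichever quantifies Aβ42 at the greatest dilution with acceptable linearity and spike recovery. Estimate variance with that kit, because readings near the floor distort power calculations. If you can afford only one, start with 4G8. Arctic lies within its epitope, yet it is reportedly the more sensitive in such brains, although evidence is thin. It may still under-read mutant peptide, so size the groups on fold change, where a constant detection factor cancels.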